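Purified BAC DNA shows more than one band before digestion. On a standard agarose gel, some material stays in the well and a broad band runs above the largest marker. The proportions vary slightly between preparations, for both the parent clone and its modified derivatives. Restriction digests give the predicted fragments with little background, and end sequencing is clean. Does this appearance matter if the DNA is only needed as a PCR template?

No, that appearance is normal for undigested BAC DNA, and it should work well as a PCR template.

A BAC prep contains supercoiled circles, nicked circles and some broken linear molecules. A standard gel cannot resolve DNA this large, so much of it runs together as a broad band above the top marker, while large open circles and tangled DNA stay in the well. Sheared E. coli chromosomal DNA can contribute to the broad band too. Small differences in handling shift the proportions between preps. The predicted digest fragments, low background and matching behavior of the parent are much more informative, and PCR works on nicked or linear DNA as long as some copies are intact across the amplicon.

Start with about 1 ng in a 25 to 50 µl reaction and 25 to 30 cycles, using a proofreading polymerase if the product will be cloned. There is no need to linearize or repurify. Large DNA dissolves slowly and pipettes unevenly, so let it dissolve fully and flick the tube before making a working dilution. Keep the stock in TE at 4 °C for routine use, and avoid vortexing or repeated freezing if you may need intact molecules later.

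If a reaction is weak, try a tenfold dilution first, since carried-over salt or ethanol can inhibit it. For a GC-rich target, add 3 to 5% DMSO or the enzyme's GC enhancer. Include a no-template control, and use the parent BAC as a comparison when amplifying across a modification.

I'd only revisit the prep if the digests began to smear or lose expected fragments. If you later want the DNA for microinjection or transfection, where full-length molecules matter, check a NotI digest on a pulsed-field gel at that point.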